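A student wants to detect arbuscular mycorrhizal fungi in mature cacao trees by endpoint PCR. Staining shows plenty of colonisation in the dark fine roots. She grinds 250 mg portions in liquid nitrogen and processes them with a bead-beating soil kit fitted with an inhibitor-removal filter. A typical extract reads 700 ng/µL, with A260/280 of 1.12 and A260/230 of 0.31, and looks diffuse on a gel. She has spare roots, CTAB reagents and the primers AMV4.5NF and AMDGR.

**1. Most people would first extract again to improve the ratios. Should she?**

No, she should run a trial PCR. Phenolic-rich roots release compounds that absorb ultraviolet light without necessarily inhibiting polymerase at working dilution. A short, multicopy target needs little template and can survive in fragmented DNA. Extracts from this type of kit are likely to amplify, whereas CTAB extracts can have somewhat better ratios and give nothing. Predigestion with proteinase K and β-mercaptoethanol improves purity, but roughly doubles extraction time and has not been shown to improve detection.

**2. How should she test the DNA she has?**

She divides the reading by 20 to find the dilution factor. Here, 700 ÷ 20 = 35, so she mixes 2 µL of extract with 68 µL of water. The true concentration is probably below the nominal 20 ng/µL, but dilutions of roughly 10–50-fold generally leave enough target.

She adds 2 µL to a 25 µL Taq reaction containing 1 µM of each primer and prepares a no-template control. She runs 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds, then examines the products on a gel.

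**3. How should she interpret the lanes?**

A distinct band near 300 bp with a blank control makes the extract usable, whatever its ratios. Faint, much smaller products are probably primer dimers. For an empty lane, she tries both more and less template and spikes a reaction with amplifiable DNA. Failure of the spike indicates inhibition, while its success points to insufficient target.

The evidence is limited and comes from coffee, so her own trial must settle the matter for cacao. Success would not validate quantitative PCR, long amplicons, community sequencing or work on weakly colonised roots. Confirming the band's identity requires sequencing.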